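An agent applied from outside acts only where it can go, so a barrier can produce a convincing negative. Antibodies against the shell of hepatitis E virus, for example, fail to neutralize particles cloaked in host membrane. The serum appears to lack those antibodies until it is tested on particles whose cloak has been dissolved.

Bacteria in a catheter segment beneath a mouse's skin may also survive an effective antibiotic. No fluid passes through the segment, and host cells clog it, probably denying the drug entry. In both settings, poor contact is easily mistaken for inactivity.

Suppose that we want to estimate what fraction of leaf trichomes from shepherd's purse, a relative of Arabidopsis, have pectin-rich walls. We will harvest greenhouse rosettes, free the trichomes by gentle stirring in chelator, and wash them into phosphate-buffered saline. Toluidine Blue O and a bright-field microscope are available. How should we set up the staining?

The dye must reach pectin much as the antibody must reach the shell, or the drug the bacteria. A wall that survives isolation unharmed could be the equivalent of the cloak or clog. If so, brief staining would underestimate the fraction and suggest a pectin-poor species.

Those parallels might encourage us to breach the wall, but in Arabidopsis waiting is enough. Stirred trichomes turn pinkish purple in about an hour and vortexed ones in five minutes, probably because rough handling lets dye in. For shepherd's purse, such a delay is only a suspicion.

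We should therefore mix equal volumes of suspension and 0.02% dye, incubate in the dark, and score aliquots at 5, 30, 60 and 120 minutes. A bead-vortexed aliquot checks the dye, and Ruthenium Red provides a second test for pectin. We then take our estimate at a time when the positive fraction no longer climbs.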